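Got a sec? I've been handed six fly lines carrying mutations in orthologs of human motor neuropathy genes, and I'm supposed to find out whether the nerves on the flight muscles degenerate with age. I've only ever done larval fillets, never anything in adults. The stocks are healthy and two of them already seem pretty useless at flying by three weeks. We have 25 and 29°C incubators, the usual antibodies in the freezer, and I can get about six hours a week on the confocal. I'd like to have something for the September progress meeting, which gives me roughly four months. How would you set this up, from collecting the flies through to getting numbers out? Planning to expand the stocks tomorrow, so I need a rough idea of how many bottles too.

I'd age flies at 25°C and image dorsal longitudinal muscle (DLM) junctions at days 3, 21 and 35, starting with your two poor fliers. Make synaptic markers your main readout, because HRP-stained arbors can hold their length or grow while losing synapses. Set up four bottles per line, including background-matched controls.

- Collect 60 males per genotype per age, 20 per vial, flipping three times weekly. Test flight before dissecting ten.
- Fix thoraces in 4% formaldehyde for 30 minutes, freeze in liquid nitrogen and bisect with a razor. Practise on spares first.
- Stain with fluorescent anti-HRP (1:200), anti-Synapsin (1:50) and postsynaptic anti-dPak (48 hours, 4°C), plus phalloidin to check muscle integrity.
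- Take two 63x stacks per fly from the same fibre, region and depth, allowing about 50 confocal hours overall.
- Working blind in Fiji, identify boutons by HRP alone, then score the percentage positive for each marker, with thresholds from young controls. Measure neurite length per muscle area too, which may change either way. Average per fly and test the genotype by age interaction.

Day 3 separates developmental defects from degeneration. If nothing shows by day 21, age spares at 29°C.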